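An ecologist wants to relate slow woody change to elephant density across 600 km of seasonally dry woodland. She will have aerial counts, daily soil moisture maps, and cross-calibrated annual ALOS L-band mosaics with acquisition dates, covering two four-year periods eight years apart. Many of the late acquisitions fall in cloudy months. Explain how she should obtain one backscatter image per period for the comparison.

Model answer: Cloud does not obscure the ground, because these are L-band radar images.

The difficulty is that a small trend is sought in data pieced together from many sessions. An offset shared by a whole session does not shrink as more of its pixels are averaged. Nor can it reliably be predicted from that session's conditions once the data have been reworked upstream.

Each satellite path is such a session. A wet late pass typically reads as growth and could hide browsing damage, while a wet early pass could invent it. An offset of 0.5 dB becomes 1.5% a year in power, whereas real regional biomass change may be a few tenths of a percent.

The soil moisture maps may not help, since stripes in these mosaics can be only weakly related to moisture, probably partly owing to the provider's adjustments. She should aggregate to one hectare and, for all 16 pairs, calculate 100 × (late − early) / (early × years elapsed) in linear power. Within a 240 by 90 km window, she separates path combinations by days between acquisitions. She flags any whose change quartiles, or fraction of wooded pixels above the all-pair median, lie outside the window's 10th–90th percentiles. After shifting the window by thirds, she masks areas flagged more than half the time. Each period's image is then a mean of its years, weighted at each pixel by their surviving pairs.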